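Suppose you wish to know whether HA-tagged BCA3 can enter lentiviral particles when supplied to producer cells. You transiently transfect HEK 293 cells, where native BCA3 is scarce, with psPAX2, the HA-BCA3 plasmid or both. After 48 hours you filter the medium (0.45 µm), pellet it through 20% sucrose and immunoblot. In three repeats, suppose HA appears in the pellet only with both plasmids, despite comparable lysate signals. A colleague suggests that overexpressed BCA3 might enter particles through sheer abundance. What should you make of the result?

I first ask what pelleting through sucrose was designed for. It recovers enveloped virions, relying on their being small enough to pass the filter yet large and dense enough to sediment while soluble protein stays behind. Particles from psPAX2 have those properties, since Gag buds without an envelope glycoprotein or packaged vector genome.

The method also assumes that little else carries my protein into the pellet, and HEK 293 cells do shed vesicles. However, BCA3 alone gives no pellet signal despite comparable expression, which argues against ordinary vesicles or aggregates. Packaging proteins would have to induce substantial release of separate BCA3-bearing material. That is possible, but less likely than carriage by the abundant particles themselves.

Could abundance drive entry? It could, because budding encloses some cytoplasm, and it might even explain much of the signal. But I asked whether supplied BCA3 can enter particles, and passive entry still counts. The objection would matter if I claimed selective recruitment or incorporation at native levels.

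I would therefore take the result as good evidence that HA-BCA3 is incorporated into lentiviral particles under these conditions. Protease protection with and without detergent would confirm an internal location, while selectivity is a separate question.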